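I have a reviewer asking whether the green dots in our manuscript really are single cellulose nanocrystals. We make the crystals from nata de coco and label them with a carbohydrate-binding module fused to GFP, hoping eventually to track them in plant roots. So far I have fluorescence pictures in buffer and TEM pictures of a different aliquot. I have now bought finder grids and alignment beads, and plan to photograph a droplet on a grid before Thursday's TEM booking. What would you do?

I would make one important change, which is to put the crystals in 1% gelatin before they reach the grid. Your droplet has to evaporate before TEM, and the crystals are likely to travel and gather as it does. Beads can align whole images, but cannot undo each crystal's separate journey. Photographing an already dried droplet would leave you with little GFP signal. Gelatin holds the crystals apart and in place, preserves their glow, and still lets TEM show them.

Start by labeling a 0.002 mg/mL suspension with 0.05 mg/mL of your fusion protein for half an hour at room temperature. Combine about 50 µL with the same mass of 2% gelatin, for which the grocery kind is fine. Heat this for 15 minutes at 45 °C and cool it to room temperature. Place 5 µL on a Formvar/carbon finder grid, and wick away the surplus 2 minutes later.

Go straight to the widefield microscope with a GFP filter. Survey at 10×, then photograph dots with a 40×/0.95 air lens, noting landmarks and avoiding the bars, which can add background. When the grid has dried, revisit those positions by TEM. Skip all washes and stains, because rewetting could undo the immobilization.

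For the reviewer, show that each dot and its neighbors form the same constellation in both instruments, and let TEM establish whether it holds one rod. That check matters because the method rests on little evidence and its positional accuracy is unmeasured. Crowded dots call for dilution, and murky TEM images call for more blotting.

Include a blank containing only gelatin. Also prepare a conventional, negatively stained grid without gelatin for comparison, and report sizes from that, as lengths can read higher in gelatin. Finally, claim only that single crystals can be detected. The proportion you detect and your sensitivity in roots need separate experiments.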